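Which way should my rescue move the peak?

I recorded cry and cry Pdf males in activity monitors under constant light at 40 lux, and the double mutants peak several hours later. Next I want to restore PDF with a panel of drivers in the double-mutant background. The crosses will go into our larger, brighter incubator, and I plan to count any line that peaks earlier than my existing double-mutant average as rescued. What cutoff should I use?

Hold off on the cutoff, because the move alone could make every line look rescued. Flies without CRY still see light, and when PDF signaling is also missing, their phase depends on brightness. A cry Pdf stock can peak hours after cry controls in dim light and hours before them in bright light, while the controls hardly move.

First run both stocks, about 30 flies each, at roughly 30, 300 and 1,000 lux measured at the tubes, with matching entrainment and temperature. Record nine days for period and rhythmicity, but take each fly's fitted cosine peak on day two, before rhythms fade. Subtract the control circular mean from the mutant one and wrap it as ((difference + 12) mod 24) − 12. Bootstrap flies to test whether this gap changes with intensity, and repeat the series, since runs can differ by two or three hours.

Then define rescue as closing the gap to cry controls across intensities, with unrescued siblings recorded alongside. Depending on the light, successful rescue could mean a later peak.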